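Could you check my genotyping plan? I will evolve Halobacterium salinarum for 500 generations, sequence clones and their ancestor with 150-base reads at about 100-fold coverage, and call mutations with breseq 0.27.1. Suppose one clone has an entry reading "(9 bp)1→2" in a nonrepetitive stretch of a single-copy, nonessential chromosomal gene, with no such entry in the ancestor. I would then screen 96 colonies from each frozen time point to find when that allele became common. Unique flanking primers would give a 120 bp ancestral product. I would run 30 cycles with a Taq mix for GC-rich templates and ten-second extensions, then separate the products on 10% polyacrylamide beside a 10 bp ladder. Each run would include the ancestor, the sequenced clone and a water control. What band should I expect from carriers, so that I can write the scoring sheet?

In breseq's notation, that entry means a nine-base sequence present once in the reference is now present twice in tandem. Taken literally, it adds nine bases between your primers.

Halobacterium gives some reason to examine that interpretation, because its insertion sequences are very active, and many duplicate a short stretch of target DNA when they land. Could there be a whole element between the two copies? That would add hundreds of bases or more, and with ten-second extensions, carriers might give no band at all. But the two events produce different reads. With a tandem duplication, single reads cross both copies and continue into the gene on each side. With an insertion, reads from the two flanks enter opposite ends of an element. Have you any evidence yet of which kind you have? You would have only the summary entry, and experimental results with this breseq version in Halobacterium, though sparse, show that whole insertions can appear there as bare duplications of roughly 8 to 11 bases. The missing element name therefore offers no reassurance. I would treat your entry as a probable insertion, though its length alone cannot prove that.

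Expect a product some 0.5 to 2 kb longer than the ancestral one, or no band with ten-second extensions. Look at the clipped reads and their mates at that position, and size the clone's product beside the ancestor's on 1% agarose after PCR with four-minute extensions. If an element is there, keep that program and gel for the screen, scoring 120 bp as ancestral, the clone's large band as carrier and a blank as unresolved. Leave the carrier size unwritten until you have seen that gel.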